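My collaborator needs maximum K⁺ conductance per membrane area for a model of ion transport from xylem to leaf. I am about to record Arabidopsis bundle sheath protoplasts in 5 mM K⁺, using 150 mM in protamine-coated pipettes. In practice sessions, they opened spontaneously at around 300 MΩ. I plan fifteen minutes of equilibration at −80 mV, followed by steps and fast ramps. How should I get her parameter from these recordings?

Her parameter requires stable cells, so replace −80 mV with a 0 mV command, starting before contact. Protoplasts that open before gigasealing often develop runaway inward current when held negative, spoiling the measurement and ending the recording. At zero, current usually falls and settles within ten minutes. Verify resistance and access with small steps, and return there for 20–30 seconds between sweeps. Because channels stay open, omit leak subtraction. Fit ramp conductance per area against junction-corrected step voltage with a Boltzmann curve plus background, and send her plateau minus background. This hold rests on one group's experience, so track drift and survival yourself.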